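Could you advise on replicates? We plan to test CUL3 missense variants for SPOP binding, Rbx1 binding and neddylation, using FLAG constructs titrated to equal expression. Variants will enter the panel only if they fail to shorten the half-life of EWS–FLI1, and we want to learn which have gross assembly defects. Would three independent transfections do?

Unequal expression would be the usual objection, but your titration covers that.

What made me pause was that all three readouts concern early steps. When such signs stand in for a finished job, later failures get counted as successes, however often you replicate. Even a conservative cullin substitution can pass these tests and degrade poorly, apparently because the adaptor holds substrate less well. A claim of neutrality would therefore need substrate-binding and ligase-depletion experiments.

Your entry rule, however, settles function beforehand. Every variant will already be known to be defective, so normal blots cannot acquit it, and locating a fault is what assembly tests are good for.

Three transfections on separate days are a reasonable start for gross defects. Include wild type on each blot, normalise recovered partners to recovered CUL3, and report the neddylated fraction.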